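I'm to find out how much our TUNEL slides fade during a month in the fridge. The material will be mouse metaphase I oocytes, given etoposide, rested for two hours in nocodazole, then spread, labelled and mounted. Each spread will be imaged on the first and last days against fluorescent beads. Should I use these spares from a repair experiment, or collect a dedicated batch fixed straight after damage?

My signal depends on an enzyme reaching its target in material whose packing changes, and anything tucked out of reach gets counted as missing. That could well happen here. Damaged bivalents recovering without microtubules become disorganised, and TUNEL can drop while breaks persist, probably through poor access. If I were comparing repair between groups, I could crown the wrong winner.

But I'm comparing each spread with itself, and labelling finishes before the first image. Whatever share of breaks the enzyme misses, it is the same share on both days. It cancels from the ratio.

So the spares will do, and I needn't use more mice. I'll record stage positions, keep the exposure fixed, subtract background, normalise to the beads, and divide each final intensity by its starting value.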